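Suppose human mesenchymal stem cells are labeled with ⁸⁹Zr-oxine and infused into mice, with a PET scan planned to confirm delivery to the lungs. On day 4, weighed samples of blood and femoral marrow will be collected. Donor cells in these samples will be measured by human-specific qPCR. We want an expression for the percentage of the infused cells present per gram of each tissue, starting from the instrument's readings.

Each donor cell contributes a fixed average number of human target sequences. Amplification multiplies these by a nearly constant factor per cycle, so the threshold cycle, Cq, falls linearly with the logarithm of donor cell number.

Spike known numbers of donor cells into matching mouse tissue, process these standards exactly like the samples, and fit Cq = a + b × log₁₀(cells). Inverting the fit gives cells = 10^((Cq − a)/b). Divide by the sample's mass to obtain cells per gram. It follows that:

Percent injected dose per gram = 100 × cells per gram ÷ cells injected.

Had we inferred these numbers from radioactivity, we would need another term, because ⁸⁹Zr released from cells inflates blood and bone readings. That design would require deferoxamine and an unchelated comparison group. Here the measured quantity is human DNA, and loose zirconium contributes nothing to it. The scan only confirms lung delivery, which also needs no chelation.

Collect the tissues as planned, without a chelator, and report the values from the standard curve.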